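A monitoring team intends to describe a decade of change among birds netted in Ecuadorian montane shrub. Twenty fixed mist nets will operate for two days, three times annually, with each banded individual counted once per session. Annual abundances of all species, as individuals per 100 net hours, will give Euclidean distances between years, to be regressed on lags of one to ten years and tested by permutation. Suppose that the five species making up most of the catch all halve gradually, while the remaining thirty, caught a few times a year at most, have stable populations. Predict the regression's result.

Distances should increase with lag, because the five dominant species decline steadily and years further apart therefore differ more.

Erratic captures of the thirty rare species could obscure this if they contributed much of the distance. However, Euclidean distance on untransformed abundances sums squared absolute differences, so small counts carry little weight. As a rough illustration at constant effort, five species each falling from 60 to 30 captures contribute 4,500 to the squared distance between the first and last years. Thirty species averaging two captures, with Poisson variation, contribute only about 120. Converting to captures per 100 net hours scales both equally. Because the rare populations are stable, their noise is also similar at every lag, so it raises the baseline slightly without creating a trend.

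The straightforward prediction therefore holds. The regression should have a clear positive slope, very likely significant when years are permuted, indicating directional change driven by the decline of the five common species.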